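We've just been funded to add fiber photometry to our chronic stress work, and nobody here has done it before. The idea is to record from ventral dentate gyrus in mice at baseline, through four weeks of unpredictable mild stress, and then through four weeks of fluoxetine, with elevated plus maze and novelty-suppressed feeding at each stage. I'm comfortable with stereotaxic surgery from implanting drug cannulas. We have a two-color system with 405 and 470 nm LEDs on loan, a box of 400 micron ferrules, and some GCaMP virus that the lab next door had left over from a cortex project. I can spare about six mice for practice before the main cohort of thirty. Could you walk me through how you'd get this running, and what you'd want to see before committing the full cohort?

I'd use the six mice to prove you can get a stable signal for the whole nine or so weeks, because expression drift could masquerade as a stress or fluoxetine effect.

1. Check the virus's GCaMP variant, promoter, serotype, titer, Cre dependence and freeze-thaw history. Strong GCaMP6s or jGCaMP8s expression in granule cells can cause seizures, while GCaMP6f appears safer. If it's a slow variant or doubtful, buy fresh AAV-CaMKII-GCaMP6f, with one lot covering the study. AAV kills young adult-born granule cells, which matters for fluoxetine, so include doublecortin staining and consider a transgenic line.
2. Inject about 300 nL near AP -3.5, ML 2.7, DV -3.5 mm, confirming coordinates with dye first. Try two dilutions in the 10^12 vg/mL range and keep the lowest that works. Cement the fiber 100 to 200 microns above, and wait four weeks.
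3. Prebleach the patch cord, start at 20 to 50 microwatts per channel at the tip, and hold power constant. Fit 405 to 470 to correct motion, and synchronize video by TTL.
4. Take two mice for early histology and record the others weekly. Watch for huge, prolonged plateaus and add 24 to 48 hours of video EEG weekly from week two. Seizures can appear during your stress weeks and then subside, mimicking a fluoxetine rescue.

Before committing, I'd want clear transients absent from the 405 channel, a repeatable response to something like an air puff, no seizures, secure implants, and correct placement with healthy cells in most mice.

For the main cohort, include unstressed and vehicle groups, and allow for losing about a fifth to misses. Both behavioral tests change with repetition, so use new feeding arenas and consider running the maze only once.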